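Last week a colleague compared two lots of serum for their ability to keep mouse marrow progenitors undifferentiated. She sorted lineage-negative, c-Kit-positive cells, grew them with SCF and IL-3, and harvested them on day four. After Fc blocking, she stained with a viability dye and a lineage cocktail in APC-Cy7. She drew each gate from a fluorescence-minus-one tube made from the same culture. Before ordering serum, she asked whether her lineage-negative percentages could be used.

Her gating is appropriate, and she can use the percentages. A fluorescence-minus-one (FMO) tube shows the autofluorescence and spillover in the lineage channel, which is the background she needs to exclude here.

That control becomes misleading when an IL-3 culture has run long enough to accumulate mast cells, usually from about two weeks onward. Those cells bind antibodies nonspecifically and form a dim smear that a tube without lineage antibodies cannot reveal. Such cultures need heparin during staining and a boundary set with matched isotypes in the otherwise complete panel.

She harvested sorted progenitors on day four, before that population develops. The error is roughly the mast cell fraction multiplied by the share crossing the gate, so with essentially no mast cells it is negligible. There is no reason to repeat the staining.

She should select live single cells, apply each culture's FMO boundary, and divide the events below it by all live single cells. She can then compare the serum lots across replicate wells, considering viable cell counts as well as percentages.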